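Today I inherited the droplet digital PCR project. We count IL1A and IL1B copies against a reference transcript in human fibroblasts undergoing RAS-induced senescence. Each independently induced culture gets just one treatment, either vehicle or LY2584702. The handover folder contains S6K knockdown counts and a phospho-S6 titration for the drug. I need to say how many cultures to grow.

What reduction am I trying to detect? The knockdown counts are tempting, especially with a dose that flattens phospho-S6. But removing either kinase lowers cytokines while hardly touching that marker, and the drug flattens it while lowering these transcripts only a little. Counting droplets won't change that biology.

I'll assume 20%, knowing it is a judgment based on one model and that I might detect nothing. On a log2 scale of normalized copies, δ = −log2(0.8) = 0.32.

Our groups are unpaired, so 80% power at two-sided α = 0.025 per gene takes about 19(σ/δ)² + 2 cultures each. Here σ is the standard deviation among independent cultures within a group. If it is 0.5, I need about 48 per group, where expecting a halving would have suggested seven.

I'll pilot the drug and see whether splitting inductions reduces the noise. Otherwise, I'll aim for a confidence interval that excludes a large effect. Torin1 and double knockdown go in too, so that a faint drug response is interpretable.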